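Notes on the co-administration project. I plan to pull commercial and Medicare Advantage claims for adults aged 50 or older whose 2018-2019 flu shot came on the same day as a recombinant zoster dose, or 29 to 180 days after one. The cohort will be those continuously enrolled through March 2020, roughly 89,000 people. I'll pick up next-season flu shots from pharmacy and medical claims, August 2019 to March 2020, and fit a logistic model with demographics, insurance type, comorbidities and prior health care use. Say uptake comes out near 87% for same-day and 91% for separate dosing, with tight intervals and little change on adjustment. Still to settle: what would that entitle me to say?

The gap is about 4 percentage points, a risk ratio of roughly 0.96. Put the other way, 13% versus 9% had no flu shot claim the next season. With tight intervals, chance is not a serious explanation.

Could requiring enrolment through March 2020 have created it? The rule drops people who died or changed plans, but it applies to both groups over the same calendar period. Deaths should be only a few percent at most, and plan changes mostly follow employment, retirement and premiums, which have little to do with same-day dosing once age and insurance type are accounted for. As a rough check, if 20% of each group were lost, the excluded same-day people would need uptake about 16 points higher than the excluded separate-day people to cancel the gap. Nothing here suggests such a reversal. The restriction is reasonable, and it gives everyone a full season in which a claim could appear.

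The small change on adjustment means that the measured differences in demographics, insurance, illness and health care use do not account for the result. People still chose their own schedules, so this is an observational comparison and the wording should be that of association. The idea that zoster vaccine side effects get blamed on the flu shot fits the direction, but these claims do not record people's reasons, so it belongs in the discussion as a possible explanation.

I would be entitled to say that, among continuously enrolled commercial and Medicare Advantage members aged 50 or older, same-day zoster and influenza vaccination was associated with modestly lower influenza vaccine uptake the following season, about 87% versus 91%, and that the difference persisted after adjustment. That is roughly one fewer person with a recorded flu shot for every 25 vaccinated on the same day, with most people in both groups returning.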